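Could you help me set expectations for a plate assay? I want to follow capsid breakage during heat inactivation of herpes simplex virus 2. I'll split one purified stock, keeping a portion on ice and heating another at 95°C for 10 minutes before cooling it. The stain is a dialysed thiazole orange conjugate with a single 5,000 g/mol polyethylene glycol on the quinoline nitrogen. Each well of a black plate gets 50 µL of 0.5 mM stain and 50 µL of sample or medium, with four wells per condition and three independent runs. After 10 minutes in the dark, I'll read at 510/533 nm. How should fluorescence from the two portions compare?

The attachment point matters here, because a 5,000 g/mol chain might seem likely to obstruct intercalation. The quinoline nitrogen, though, is a standard place to tether thiazole orange to peptides and oligonucleotides. The rings can still stack between base pairs while the flexible chain trails into solution. PEG may lower affinity somewhat, but your final 250 µM is far above the roughly micromolar dissociation constant of the parent dye, so even a substantial loss would leave plenty bound. The chain also doesn't extend the chromophore's conjugation, so 510/533 nm remains suitable.

What the polymer does restrict is access to DNA inside intact particles. Heating at 95°C for 10 minutes will disrupt envelopes and capsids and expose that DNA.

The heated portion should therefore be clearly brighter than the portion kept on ice. Expect the latter to sit somewhat above medium because of free DNA and already damaged particles, with the fold difference depending on stock concentration and quality. Subtract the medium blank, average the four wells and compare the paired values across your three runs.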